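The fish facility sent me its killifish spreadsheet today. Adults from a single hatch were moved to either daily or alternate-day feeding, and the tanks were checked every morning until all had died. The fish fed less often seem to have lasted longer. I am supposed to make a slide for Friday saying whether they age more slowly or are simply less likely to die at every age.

What matters most is that I have only one hatch. I could fit h(t) = a·exp(bt) and name whichever parameter moves, but the log hazard ratio is Δlog(a) + Δb·t, so the two can trade places in explaining a benefit. If the feeding change happened to cost some fish their lives early, the fitted baseline would rise and the slope would flatten. That could look decisively like slower aging and vanish next hatch, with the overall benefit intact. Resampling tanks would tell me nothing about other hatches.

So the slide gets survival curves and a Cox hazard ratio, timed from the feeding switch. Underneath I'll show a and the doubling time, ln(2)/b, with intervals, captioned as describing this hatch only.

I'll also request an independent hatch, fit it separately, and compare slope effects using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), repeating that for baseline. Any label waits until an effect returns at about the same size and in the same direction. The evidence for this instability comes from mice, so the repeat is also my check on whether fish share it.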